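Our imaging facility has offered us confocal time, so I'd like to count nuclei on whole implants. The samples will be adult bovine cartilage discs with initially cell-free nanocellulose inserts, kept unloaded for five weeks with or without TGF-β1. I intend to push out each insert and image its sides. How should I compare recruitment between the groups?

Those nuclei accumulate while the surrounding cartilage is also changing. Expect untreated discs to combine greater surface erosion with more insert cells, so imaging only inserts can flatter deteriorating controls. This varies between labs, so keep the cartilage and check yours. Section each disc, grade its articular surface blind against fresh tissue, from 0 for smooth to 3 for complete loss, and pair that grade with its nuclear count. See whether they rise together across animals within each group. Present both unadjusted, and let counts stand alone only if surfaces are equally intact.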